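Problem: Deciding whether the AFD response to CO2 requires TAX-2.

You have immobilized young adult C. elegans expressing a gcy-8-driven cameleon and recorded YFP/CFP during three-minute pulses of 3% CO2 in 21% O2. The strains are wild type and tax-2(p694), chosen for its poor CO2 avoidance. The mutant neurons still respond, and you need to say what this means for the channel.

Cross the same sensor into the null tax-2(ot25) and image it alongside p694 before interpreting the response. The p694 lesion is a promoter deletion, and poor avoidance does not show that AFD has lost all TAX-2. AFD's late rise is enhanced in p694 but absent in the null, so p694 alone gives the wrong impression.

1. Keep dim progeny and confirm alleles by sequencing. The gcy-8 promoter depends on tax-2, so picking bright worms can discard null homozygotes.
2. Lengthen exposures for the null and record wild type at matching settings. Aim for 10–20 animals per genotype over several days.
3. Calculate (Rf − R0)/R0 for each phase, adjusting these windows to your wild-type traces.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Late rise | Last 30 s before onset | Last 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Call a phase absent only if a normal change would exceed the noise. Expect some response even in the null, which suggests another pathway.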